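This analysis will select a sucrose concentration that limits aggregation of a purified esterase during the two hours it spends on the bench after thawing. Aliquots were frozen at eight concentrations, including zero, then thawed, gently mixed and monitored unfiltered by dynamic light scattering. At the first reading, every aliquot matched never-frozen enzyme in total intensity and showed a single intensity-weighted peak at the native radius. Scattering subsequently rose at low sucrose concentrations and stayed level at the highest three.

The scattering kinetics will serve as the primary outcome. A level post-thaw trace is ambiguous when aggregates form before recording begins, because an additive may only arrest their growth. Such samples typically start with elevated intensity and very large particles, and their doses must be chosen from the fraction lost on centrifugation.

These aliquots all began at the intensity and radius of never-frozen enzyme. Large particles dominate scattering, so appreciable existing aggregate would have been conspicuous in mixed, unfiltered samples. Aggregation therefore developed within the recording, and a level trace can be read as its prevention. No sedimentation series is needed for this decision.

Initial rates will be fitted to v/v₀ = 1/[1 + (L/L₅₀)^h], where v₀ is the rate without sucrose, L is the concentration, L₅₀ is the concentration that halves the rate, and h is the steepness. We will select the lowest tested concentration at which intensity and radius remain at their never-frozen values for the full two hours. The conclusion will cover aggregation under these conditions and make no claim about catalytic activity.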